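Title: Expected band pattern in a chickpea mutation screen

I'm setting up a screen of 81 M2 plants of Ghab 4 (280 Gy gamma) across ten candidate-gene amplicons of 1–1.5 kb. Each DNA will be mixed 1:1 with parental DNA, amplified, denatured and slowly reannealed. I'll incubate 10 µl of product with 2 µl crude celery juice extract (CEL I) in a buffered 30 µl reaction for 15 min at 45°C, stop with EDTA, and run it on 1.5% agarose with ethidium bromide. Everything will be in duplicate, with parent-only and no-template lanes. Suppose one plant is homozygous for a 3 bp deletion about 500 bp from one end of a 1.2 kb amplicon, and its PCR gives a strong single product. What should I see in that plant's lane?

A homozygous mutant would form no mismatches alone, but your 1:1 mix supplies the parental allele. After reannealing, about half the molecules will be heteroduplexes carrying a three-base loop, which is a good CEL I substrate.

The main question is whether the cleavage products will be visible on agarose, since that requires both strands to be cut and enough DNA to stain. Celery extract does cut both strands at such loops under conditions like yours. Ten microlitres of a strong PCR contains roughly 300–500 ng, so cutting even a third of the heteroduplexes gives about 20–50 ng per fragment. If you load most of the reaction, that is comfortably visible with ethidium bromide, and 1.5% agarose separates these sizes easily.

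You should see three bands in both duplicates: a strong uncut band at 1.2 kb and two fainter bands at about 700 and 500 bp, whose sizes add up to the full amplicon. The parent-only lane should show just the 1.2 kb band, and the no-template lane should have no product.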